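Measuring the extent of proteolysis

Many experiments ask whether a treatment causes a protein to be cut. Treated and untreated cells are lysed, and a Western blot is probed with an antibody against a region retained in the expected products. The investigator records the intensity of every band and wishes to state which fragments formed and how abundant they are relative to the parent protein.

Antibodies can favour some forms over others, even when all are denatured and contain the whole epitope. Loading controls cannot correct this. Its generality is uncertain, so test your own protein.

Digest purified substrate, then blot and Coomassie-stain matching loads within linear ranges. Estimate relative moles as stain intensity over sequence mass, and calculate each form's blot signal per mole. Divide experimental intensities by these values before taking proportions. Add digest to denatured lysate to verify the values and establish whether missing fragments would have been visible. Without calibration, compare each band only with itself across conditions.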